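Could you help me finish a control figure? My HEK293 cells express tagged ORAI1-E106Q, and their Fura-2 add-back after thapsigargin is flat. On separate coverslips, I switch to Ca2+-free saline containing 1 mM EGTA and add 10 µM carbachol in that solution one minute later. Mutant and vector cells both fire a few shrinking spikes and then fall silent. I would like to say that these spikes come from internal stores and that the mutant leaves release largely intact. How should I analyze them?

Your reading is sound, and an ordinary comparison of release will do. Spikes in pore-mutant cells are hard to interpret when the bath contains Ca2+, because influx too small to appear in the add-back may keep refilling the stores. You stimulated in Ca2+-free saline with EGTA, so there is effectively no external Ca2+ to enter, however many channels remain functional. The spikes come from stores, and you do not need an additional zero-entry group.

1. Select mutant cells by their tag, using a threshold chosen without looking at the responses. Apply the same criteria for dye loading and baseline stability to both groups.

2. Subtract background at each wavelength and calculate the 340/380 ratio for every cell. Take the baseline from the period just before carbachol, after the solution change.

3. Measure the first peak above baseline as your main index of release. Also measure the time to that peak, the number of spikes and the area above baseline over a fixed window long enough to include the rundown.

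4. Report the fraction of cells showing any release, so that a loss of responders is not hidden by averaging only the active cells.

5. Average the measurements within each coverslip, and compare mutant with vector across independent transfections, pairing those recorded on the same day. Keep the one-minute interval in EGTA constant in any repeats, because stores slowly lose Ca2+ in that solution.

6. Give each difference with its confidence interval. To say that release is largely intact, the interval should exclude a reduction that you would consider important. A nonsignificant test alone does not establish that.

Show representative single-cell traces beside the summary, with the EGTA and carbachol periods marked. The shrinking spikes are expected, since some released Ca2+ is pumped out each time and cannot be replaced. If the groups agree, state that E106Q does not appreciably alter carbachol-evoked store release under these conditions.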